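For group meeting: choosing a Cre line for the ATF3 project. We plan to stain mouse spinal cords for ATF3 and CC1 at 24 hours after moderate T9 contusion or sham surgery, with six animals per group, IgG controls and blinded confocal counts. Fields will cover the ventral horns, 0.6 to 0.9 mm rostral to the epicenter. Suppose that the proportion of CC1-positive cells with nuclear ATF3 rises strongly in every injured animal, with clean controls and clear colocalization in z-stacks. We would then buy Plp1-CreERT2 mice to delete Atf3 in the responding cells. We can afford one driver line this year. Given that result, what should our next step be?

What would this result establish? It would show ATF3 in cells that bind CC1 after injury. Buying Plp1-CreERT2 requires something more. Those cells must be oligodendrocytes.

Could the signal be background or overlapping cells? Clean IgG controls and z-stacks make both unlikely. Could it be counting bias or chance? Blinding and a rise in all six animals make me comfortable there. But none of these checks tests cell identity.

So what does CC1 recognize? It was raised against APC, but it binds Quaking 7, an RNA-binding protein. That protein is abundant in mature oligodendrocytes, yet Quaking expression is not confined to that lineage. I cannot assume that a marker of healthy tissue stays selective under stress. Sham cords would not reveal a change caused by injury.

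Which cells would I expect to express ATF3 here? These fields lie in ventral gray matter, less than a millimeter from a day-old contusion. They contain damaged motor neurons and interneurons. ATF3 induction is a classic neuronal response to injury. If those neurons also gained CC1 staining, I would see real colocalization in every injured animal, with clean controls. A Plp1 driver would then miss the responding cells.

Could NeuN alone settle it? I doubt it, because injured neurons can lose NeuN and ChAT. I want positive evidence of oligodendrocyte lineage in the ATF3-positive nuclei.

How sure am I? I am inferring the marker shift, and some oligodendrocytes may truly respond. Still, I think neurons are at least as likely, which is too much risk for the year's only line.

I would hold the order and stain spare sections for ATF3, CC1 and SOX10, with a fluorescent Nissl stain to show neuronal cell bodies. If the responders are SOX10-positive, buy Plp1-CreERT2. If they are SOX10-negative neurons, choose a neuronal driver.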